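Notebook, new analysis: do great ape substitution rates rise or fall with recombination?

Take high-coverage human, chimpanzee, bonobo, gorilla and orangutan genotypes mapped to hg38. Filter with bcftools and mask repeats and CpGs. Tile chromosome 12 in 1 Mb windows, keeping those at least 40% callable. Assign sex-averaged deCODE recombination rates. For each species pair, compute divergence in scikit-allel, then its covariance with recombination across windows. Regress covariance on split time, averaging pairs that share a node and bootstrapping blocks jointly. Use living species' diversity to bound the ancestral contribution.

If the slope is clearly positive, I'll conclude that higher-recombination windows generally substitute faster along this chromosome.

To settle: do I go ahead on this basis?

Let's split each window's divergence into substitutions since the species separated and diversity already present in their ancestor. Linked selection makes the second part rise with recombination even when mutation rates are uniform. The regression puts that effect in the intercept only if it is similar across ancestors.

We have just four nodes, at roughly 2, 6, 9 and 16 million years. Ancestral diversity was perhaps 0.1 to 0.2% for chimpanzee and bonobo, but plausibly 0.4 to 1% at the deeper nodes. Suppose it differs by 30% between high- and low-recombination windows. The resulting divergence gap grows from roughly 0.05 percentage points at the youngest node to 0.25 at the oldest. By comparison, a real 5% rate difference acting on roughly 2.5% divergence accumulated since the orangutan split gives only about 0.13 points. Ancestry alone could therefore produce a convincing positive slope. Living apes, with diversity around 0.1 to 0.3%, could set the proposed bound several times too low.

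We also need to ask which windows supply the covariance. Among about 130 windows, perhaps ten near the chromosome ends have both unusually high recombination and elevated divergence. Because covariance multiplies the deviations, ten windows lying four times further out on both axes can outweigh all the rest. That regional effect would grow with split time and could survive bootstrapping without holding generally along the chromosome.

Other risks look smaller. Repeat substitutions are negligible at a few percent divergence with CpGs masked, and the repeat and callability filters limit reference mapping bias.

I'm fairly sure a positive slope alone risks overstating the case, so go ahead with two changes. Scale the ancestral bound to plausible population sizes for each node, allowing stronger linked selection in the larger ancestors. Then require the slope to exceed that bound with roughly 10 Mb removed from each end before calling the relationship general.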